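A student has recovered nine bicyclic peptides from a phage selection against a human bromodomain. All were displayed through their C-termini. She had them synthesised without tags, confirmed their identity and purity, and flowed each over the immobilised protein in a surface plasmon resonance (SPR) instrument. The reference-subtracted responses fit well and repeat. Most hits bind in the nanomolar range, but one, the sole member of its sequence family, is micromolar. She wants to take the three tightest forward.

**1. When can a strong display hit look misleadingly weak?**

This can happen when affinity is measured only on a dye conjugate. A dye and linker might clash with the target or disturb the peptide's conformation, even at the terminus that tolerated fusion to phage. Such a result stays unresolved until the other label position or the unlabelled peptide is tested.

**2. Does that concern apply to her micromolar hit?**

No. Her peptides carry no tags, so SPR has already measured their unlabelled affinities. There is no dye to interfere, and ordering versions labelled at each end would add nothing to the ranking. Nor is a weak hit surprising, because several copies displayed on one phage can bind together strongly enough to survive selection.

**3. What should she do next?**

She should rank the nine by their SPR dissociation constants and advance the three with the lowest values. She can drop the micromolar peptide, even though it is the only one of its family, because its unlabelled form has proved weak.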